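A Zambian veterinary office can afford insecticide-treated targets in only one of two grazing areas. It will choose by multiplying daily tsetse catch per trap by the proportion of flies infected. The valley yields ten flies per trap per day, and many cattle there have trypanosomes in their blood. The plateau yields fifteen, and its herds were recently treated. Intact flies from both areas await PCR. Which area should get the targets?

The herds differ in how often they supply infected blood, so flies will differ in swallowed parasite DNA even if their infection rates match.

**How could that change the decision?**

Residue makes roughly q × w / f of flies positive, with q the infected share of meals, w the days it stays detectable and f the days between meals. Abdomens reportedly retain it for up to eight days. If valley flies have q = 0.09 and f = 3, whole-fly testing could add about 24 percentage points and reverse the ranking.

**What should the laboratory test?**

It should extract each head with its proboscis, where residue reportedly clears within 24 hours, cutting that contribution to about three points. ITS1 PCR on this material detects T. vivax, T. congolense and T. brucei, the last much more often than dissection implies. A haemolysin PCR on the same DNA detects Sodalis.

**How should the office then choose?**

It should rank areas by catch multiplied by head positivity. The clearance evidence is preliminary and positivity does not prove transmissibility, so a close result calls for dissection.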